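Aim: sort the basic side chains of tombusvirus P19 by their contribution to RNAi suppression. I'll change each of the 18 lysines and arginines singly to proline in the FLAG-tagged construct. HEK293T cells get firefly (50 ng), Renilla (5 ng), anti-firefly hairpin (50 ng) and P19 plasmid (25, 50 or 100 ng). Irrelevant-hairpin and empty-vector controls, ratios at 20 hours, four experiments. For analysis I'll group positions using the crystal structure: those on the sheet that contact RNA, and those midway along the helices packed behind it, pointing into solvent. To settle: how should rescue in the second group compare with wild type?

A lysine or arginine that points into solvent, away from the RNA, should contribute little to binding, so the second group looks like a natural set of neutral controls. That expectation holds only if the substitution removes the side chain and leaves the backbone alone. Proline does not. It lacks the amide hydrogen needed for helical hydrogen bonding, and its ring clashes with the preceding turn. It is often tolerated in the first turn of a helix, but midway along it kinks or breaks the helix whichever way the original side chain pointed.

The main risk is therefore loss of folded protein. A mid-helix proline costs roughly 3 kcal/mol or more, a substantial share of the stability of a small protein. These helices support the RNA-binding sheet, and P19 must form a precisely shaped dimer to grip an siRNA duplex. Many of the mutants are likely to misfold and be degraded, while others may accumulate but bind poorly. The fourfold plasmid range might compensate for a mild drop in level, but it is unlikely to recover a badly folded protein. Neither Renilla normalisation nor the hairpin and vector controls would reveal the cause.

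Proline also disrupts beta strands, so failures in the first group would be equally ambiguous between a lost RNA contact and a damaged fold.

Most mutants in the second group should therefore rescue much less than wild type, often near the empty-vector level, with occasional tolerant positions. The two groups will probably look similar, and the screen will mainly map backbone sensitivity. To rank side chains, substitute alanine or glutamine and run an anti-FLAG western at each dose, remembering that a normal band does not prove normal folding. With those substitutions, the exposed helical positions should mostly rescue like wild type, allowing important RNA contacts to stand out.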